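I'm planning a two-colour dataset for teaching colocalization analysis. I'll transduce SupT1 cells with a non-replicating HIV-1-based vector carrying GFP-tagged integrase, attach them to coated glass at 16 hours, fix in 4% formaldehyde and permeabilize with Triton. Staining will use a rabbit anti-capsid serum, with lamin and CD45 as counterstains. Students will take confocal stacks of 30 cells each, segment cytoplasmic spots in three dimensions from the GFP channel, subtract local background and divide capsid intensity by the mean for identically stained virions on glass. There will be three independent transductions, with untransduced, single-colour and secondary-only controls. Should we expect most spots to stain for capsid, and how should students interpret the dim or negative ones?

Most spots will probably stain for capsid, although many may not be cores in the cytosol. GFP-integrase also marks virions on the cell surface and in endosomes, and after Triton these should stain much like those on glass. Lamin and CD45 help exclude nuclear and surface particles, but SupT1 cytoplasm is a thin rim, and neither marker reliably identifies an unfused virion inside an endosome. I can't predict that fraction at 16 hours, particularly without knowing your envelope.

The larger interpretive risk lies in the denominator. Virions on glass are a fair standard for particles that still have their envelope, which holds in a substantial pool of capsid protein that never joined the core. That pool disperses at fusion, so a completely intact core could score around half the reference. Antibody access also differs between free protein, an assembled lattice and a core coated with host factors. Students could therefore read bright spots as intact cores and dim ones as uncoating, when they may really be separating unfused particles from those that entered.

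Autofluorescence, bleed-through and nonspecific secondary binding are already covered by your controls. Segmenting on GFP also avoids selecting for capsid-positive objects, so the colocalization exercise itself is sound, and it needs no extra staining to serve its purpose.

Go ahead with the bench work as planned, and have students report the ratio as capsid staining relative to whole virions. Have them define detection using the 99th percentile of identically measured, spot-sized cytoplasmic regions in fully stained untransduced cells. Dim spots above that threshold are capsid-positive and compatible with intact cores. Those below it have no detectable capsid, which could reflect masked epitopes, degraded particles, GFP-integrase aggregates or true capsid loss. Neither group should be labelled uncoated from these images.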